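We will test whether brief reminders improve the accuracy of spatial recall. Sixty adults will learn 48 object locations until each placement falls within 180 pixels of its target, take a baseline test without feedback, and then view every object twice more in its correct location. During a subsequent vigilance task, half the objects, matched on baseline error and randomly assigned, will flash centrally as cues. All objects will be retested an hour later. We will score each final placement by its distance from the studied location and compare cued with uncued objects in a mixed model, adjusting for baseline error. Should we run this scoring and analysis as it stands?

The claim concerns accuracy, and distance from the studied location measures that directly. What I need to check is whether anything could make the cued and uncued objects differ for reasons other than cueing.

Baseline testing might strengthen memory for a person's own mistaken placement, so that reminders later reinforce the wrong spot. However, two further viewings of the correct location follow that test, making the target the most recent and best-rehearsed position. That makes this risk small. Those viewings also mean baseline error is an imperfect measure of memory just before cueing, but it remains a valid covariate because it precedes the manipulation. Matching and random assignment keep regression to the mean from favouring either set.

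Could central flashes pull placements toward the middle of the screen? Possibly a little, but the locations are well learned, and any resulting error would be a real effect of these reminders on accuracy. A ceiling also seems unlikely, since a 180 pixel criterion and an hour's delay should leave room for improvement on a continuous measure. Occasional swaps or guesses will skew the errors, but with 60 people and 24 objects per condition each, the mean comparison should be reasonably robust.

I see nothing here that undermines the plan, and I am fairly confident it answers the question asked. Run the scoring and mixed model as they stand, with the usual participant and object random effects, including cueing slopes.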